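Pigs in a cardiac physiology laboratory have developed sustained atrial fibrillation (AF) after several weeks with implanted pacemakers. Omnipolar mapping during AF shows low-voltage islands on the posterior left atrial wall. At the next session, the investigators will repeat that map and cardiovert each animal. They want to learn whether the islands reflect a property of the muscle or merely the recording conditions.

Voltage depends on neighbouring fibres activating together. Short cycles leave less recovery time, so vulnerable muscle conducts poorly and its signal shrinks. Slow pacing removes both this effect and AF recording artefacts, and therefore cannot separate them.

It follows that you must restore speed without fibrillation. Map at 600 and 250 ms from one pacing site, with 1:1 capture and one voltage cutoff. Islands low at 600 ms are fixed, those low only at 250 ms are functional, and the remainder are unconfirmed. These intervals come from humans, so check them against each pig's sinus and AF cycle lengths.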